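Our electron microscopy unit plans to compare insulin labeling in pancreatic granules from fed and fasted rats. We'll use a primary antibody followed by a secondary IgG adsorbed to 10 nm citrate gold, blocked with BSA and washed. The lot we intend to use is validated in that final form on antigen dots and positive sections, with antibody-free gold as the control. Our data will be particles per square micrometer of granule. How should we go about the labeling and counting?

Each dot in an immunogold micrograph is a gold particle, and it marks insulin only if a working secondary antibody holds it to the primary. The counts therefore depend on antibody staying with the gold through blocking and washing.

That can fail when citrate gold carrying unmodified antibody is backfilled with excess PEG-thiol and washed. The antibody may then be undetectable, whereas a sulfur-terminated PEG linker preserves about half the input. Experience varies between laboratories, which is why finished particles should be checked for binding. Your lot is validated after its actual blocking and washing, so it meets that requirement, and adsorption is the right choice.

1. Fix, embed and section tissue from both groups identically, and code the grids so that the person counting cannot tell them apart.
2. Block the sections and apply the insulin antibody at your established dilution. Include a known positive section and a grid without primary antibody in every run.
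3. Rinse, apply the gold conjugate at its validated dilution, then wash and contrast as usual. Process fed and fasted samples together using the one lot.
4. Photograph beta cells at a fixed magnification, sampling fields systematically from a random start.
5. Outline the granules and divide the number of particles inside them by their total area. Do the same on the grids without primary antibody to estimate background from the conjugate.
6. Subtract that background and calculate one density per rat, since granules from the same animal are not independent replicates.

Go ahead with the conjugate you have, and compare the fed and fasted groups using those per-animal densities.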